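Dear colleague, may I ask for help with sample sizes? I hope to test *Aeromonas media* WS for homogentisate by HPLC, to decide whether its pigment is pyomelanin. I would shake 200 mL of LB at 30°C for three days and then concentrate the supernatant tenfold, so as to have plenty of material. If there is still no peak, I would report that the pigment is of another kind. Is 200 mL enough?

Your volume is ample, but please harvest two days sooner. With WS in shaken LB at 30°C, homogentisate is at its height around 24 h and no longer detectable at 48 h, while the broth continues to darken for another day. A blank from day three, concentrated or not, would give you no grounds for rejecting pyomelanin. Withdraw a few millilitres at 24 h, however pale they look, and spin out the cells. Add 100 µL of glacial acetic acid per mL, spin again, and freeze at −20°C. Run that sample beside your standard.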